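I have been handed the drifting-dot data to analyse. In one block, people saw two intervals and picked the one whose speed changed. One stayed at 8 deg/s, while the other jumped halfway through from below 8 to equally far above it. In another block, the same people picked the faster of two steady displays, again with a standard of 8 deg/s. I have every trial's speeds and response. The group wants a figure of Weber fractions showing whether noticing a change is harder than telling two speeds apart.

The jump straddles the steady speed, so someone could answer just by comparing final speeds, which differ by half the jump. I will therefore fit accuracy against (v_end − 8)/8, fit the other block against (v_test − 8)/8, and read both at 75% correct. Scoring the whole jump would make an equally sensitive person look twice as bad if they compared endings, or about 1.4 times as bad if they compared changes. Dividing by the starting speed would exaggerate that further. I will keep the whole jump as a labelled second analysis.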